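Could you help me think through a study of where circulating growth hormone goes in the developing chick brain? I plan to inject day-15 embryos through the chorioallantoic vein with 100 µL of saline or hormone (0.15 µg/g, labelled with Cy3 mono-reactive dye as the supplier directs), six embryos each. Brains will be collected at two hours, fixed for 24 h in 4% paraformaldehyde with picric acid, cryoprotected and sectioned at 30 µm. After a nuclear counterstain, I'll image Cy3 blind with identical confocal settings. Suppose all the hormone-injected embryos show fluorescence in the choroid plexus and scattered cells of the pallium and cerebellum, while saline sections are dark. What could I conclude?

The microscope detects Cy3, so the first question is what carries it. Unconjugated dye should be largely removed by the separation step in the supplier's procedure. Any remainder would be hydrolysed, sulfonated Cy3, which crosses membranes poorly and has no primary amine for formaldehyde to anchor. Most should wash out during cryoprotection and staining. Substantial contamination and selective cellular retention would both be needed to produce this pattern, making free dye an unlikely explanation.

Breakdown products deserve more attention, because two hours allows considerable hormone turnover and labelled peptides can be fixed. However, fragments released by liver or kidney would be diluted, subject to excretion and still poorly permeant. Distinct labelled cells are more readily explained by uptake of the conjugate. Degradation after uptake would leave the label marking where hormone had arrived, although the protein might no longer be intact.

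Location matters most for any claim about barrier crossing. Choroid plexus capillaries are fenestrated, so circulating protein reaches that epithelium without crossing the blood-brain barrier. In the pallium and cerebellum, a nuclear stain alone could confuse endothelial or perivascular cells with neural cells. This would matter if the signal followed vessels, which a vascular counterstain and confocal stacks would reveal. The dark saline sections already argue against autofluorescence from blood cells or fixative.

The reasonable conclusion is that label from circulating growth hormone reaches the choroid plexus and cells in the pallium and cerebellum within two hours, most likely through uptake of labelled hormone. Cells lying clearly outside vessels would support passage into brain tissue at day 15. The images would not establish that the hormone remains intact or active, or that uptake is receptor mediated. Those further claims would need evidence such as a fluorescent band of about 22 kDa in perfused brain extracts and competition by excess unlabelled hormone.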